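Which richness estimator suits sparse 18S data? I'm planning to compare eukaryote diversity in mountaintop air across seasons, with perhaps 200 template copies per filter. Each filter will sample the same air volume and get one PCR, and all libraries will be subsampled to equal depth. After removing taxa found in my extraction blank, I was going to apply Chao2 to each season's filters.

Best answer: Unequal effort usually spoils richness comparisons, but you've matched volume and depth. Look earlier, where one control is trusted to represent every tube. The rarest impurities in any shared supply surface here and there at random, mostly outside the control. Reagent DNA could therefore leave taxa unique to single filters, which Chao2 reads as evidence of still more unseen diversity. Your estimates would be inflated.

With 16S, minor contaminants sit at roughly one copy per PCR or fewer, so missing the blank doesn't authenticate them. Whether your 18S reagents behave likewise needs checking before you pick an estimator. Amplify five separate portions of a blank, and look for taxa that come and go. If one contaminant dominates all five, keep taxa exceeding it within each filter, drop those under about a fifth of it, and regard those between as likely only if absent from blanks. Adjust that fraction to where your sporadic taxa proliferate. If none dominates consistently, run replicate PCRs per filter, and estimate richness only from reproducible taxa that your controls don't explain.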